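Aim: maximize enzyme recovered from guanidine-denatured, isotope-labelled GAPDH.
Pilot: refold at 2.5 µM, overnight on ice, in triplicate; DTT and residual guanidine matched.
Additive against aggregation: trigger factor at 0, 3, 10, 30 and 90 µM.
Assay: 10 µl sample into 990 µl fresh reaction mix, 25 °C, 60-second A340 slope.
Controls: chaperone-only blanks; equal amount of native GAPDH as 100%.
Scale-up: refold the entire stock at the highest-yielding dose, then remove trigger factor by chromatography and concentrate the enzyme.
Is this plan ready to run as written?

The blanks will catch activity contributed by the trigger factor preparation, and matching DTT and guanidine removes those as explanations for a dose effect. Native GAPDH gives you a sensible scale. So the pilot should tell you reliably how much enzyme is active after a night on ice with the chaperone still present. Your preparation, though, ends with the chaperone removed, and the best dose could differ between those two points.

Trigger factor prevents aggregation by binding incompletely folded chains. At 30 or 90 µM against 2.5 µM GAPDH, a released chain has a good chance of being caught again before it folds and assembles, particularly on ice, where those steps are slow. The high doses could therefore preserve the most recoverable protein while holding much of it inactive.

Would the assay reveal that protein? Diluting a hundredfold and warming to 25 °C should favour release, but GAPDH must then fold and form tetramers at only 25 nM. Little of that is likely to happen in sixty seconds. Protein safely held and protein irreversibly aggregated would both read as missing. You could get tight triplicates and a convincing optimum at a lower dose, then commit all your labelled material to a condition that loses more to aggregation.

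Simply choosing 90 µM would also be a gamble, since held protein might travel with trigger factor on the column or aggregate when released. The comparison needs to give it a chance to mature and then count what survives purification.

I would change the pilot's endpoint before running it. After the overnight incubation, dilute a portion of each condition about tenfold into refolding buffer with DTT at 25 °C, and assay over several hours until activity levels off, treating the native reference identically. Then take the best two doses, plus any higher dose still climbing, through a small version of your chromatography and concentration. Refold the stock at whichever dose returns the most total activity per amount of GAPDH put in, using that same release step.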